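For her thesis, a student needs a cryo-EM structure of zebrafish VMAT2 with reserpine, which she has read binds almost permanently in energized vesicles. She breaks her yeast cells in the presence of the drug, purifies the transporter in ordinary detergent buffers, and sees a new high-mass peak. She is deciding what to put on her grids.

**Most people would freeze that peak directly, so why hesitate?**
Its pockets may be empty, because reserpine may never have bound or may have washed away.

**Doesn't the added mass indicate a drug-bound oligomer?**
No. Empty transporter attached to a host complex also elutes early. She should identify the components by mass spectrometry.

**What should she freeze?**
She should freeze purified protein after two hours on ice with excess reserpine (100 µM), which can bind without a gradient. Labs report inconsistent outcomes, so she should check pocket density against a sample lacking that dose.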